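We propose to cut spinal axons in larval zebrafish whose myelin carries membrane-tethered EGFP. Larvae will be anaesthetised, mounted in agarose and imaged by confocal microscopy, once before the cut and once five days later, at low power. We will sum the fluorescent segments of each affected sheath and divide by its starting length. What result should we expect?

Cumulative bleaching is the obvious worry, but two gentle sessions five days apart make it unlikely. My concern is that a damaged structure must stay bright to be measured. When damage weakens a signal, whatever is worst affected drops out of the count. Cultured cells dying from a fluorescent reporter virus, for example, go dark and get scored as uninfected.

Here, faint stretches of sheath would be scored as empty space, so I suspect you will record shorter, more broken sheaths than the fish contain.

In mouse cortex, sheaths without axons can become bright pieces joined by dim membrane, which two-photon imaging detects and confocal can miss. Subtracting those gaps probably overstates loss. This needs checking in fish, so image affected and healthy sheaths both ways in one session, looking for a confocal shortfall confined to the affected ones. Plan on two-photon excitation at 920 nm for both time points, and include dim connections in the length.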